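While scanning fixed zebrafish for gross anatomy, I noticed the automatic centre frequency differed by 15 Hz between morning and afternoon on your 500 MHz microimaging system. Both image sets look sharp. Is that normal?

Yes, that's normal. At 500 MHz, 15 Hz is only 0.03 parts per million, which is an unremarkable change between morning and afternoon. The automatic adjustment is there to follow shifts like this, and your sharp images suggest it is doing its job.

The water resonance moves by about 0.01 ppm per degree Celsius, or 5 Hz per degree on this system, so a little sample warming can account for much of it. Loading a different fish, repositioning the tube or reshimming can also move the measured peak by that much, and slow magnet drift may add a little.

Because the frequency was reset before acquisition, the difference between sessions has no practical effect on your anatomy. Even left uncorrected, 15 Hz at a typical readout bandwidth of 200 Hz per pixel would move the image by less than a tenth of a pixel. You can use and compare both datasets as they are, with no correction or rescanning.

Carry on with the same protocol, letting the automatic adjustment run for each sample. If the fish are stored in the fridge, give the tubes 20 to 30 minutes to reach bore temperature first, so that the frequency and contrast stay steady during long averages. I'd only want to hear about it if you saw repeated jumps of hundreds of hertz on an untouched sample, or new blurring or ghosting.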